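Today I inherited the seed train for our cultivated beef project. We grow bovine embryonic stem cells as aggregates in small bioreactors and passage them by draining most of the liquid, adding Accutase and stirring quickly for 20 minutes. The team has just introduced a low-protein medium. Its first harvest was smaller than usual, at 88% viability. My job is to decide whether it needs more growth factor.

Before adding anything, I need to know whether the cells failed to grow or grew and were lost. The 88% describes only what reached the counter. Human pluripotent aggregates can lose half their cells or more during stirred digestion after a medium switch. I don't know whether bovine cells do, so I will check with a spare vessel of each medium.

While everything is still suspended, I'll remove 3 mL and note the volume remaining. I'll spin the sample down and give it 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes and pipetting only to finish. Averaging triplicate counts and dividing by three gives the original density. Recovery is then the total from the normal harvest divided by the product of that density and the remaining volume.

If recovery sits within the old medium's range across repeat harvests, growth really is lower. If the tube shows cells that the harvest never delivered, I'll suspect shear, since enzyme time was identical. A shorter digest might not help. I would try slower stirring or dissociation outside the vessel, treating both as unproven until recovery, expansion and morphology hold for three passages.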